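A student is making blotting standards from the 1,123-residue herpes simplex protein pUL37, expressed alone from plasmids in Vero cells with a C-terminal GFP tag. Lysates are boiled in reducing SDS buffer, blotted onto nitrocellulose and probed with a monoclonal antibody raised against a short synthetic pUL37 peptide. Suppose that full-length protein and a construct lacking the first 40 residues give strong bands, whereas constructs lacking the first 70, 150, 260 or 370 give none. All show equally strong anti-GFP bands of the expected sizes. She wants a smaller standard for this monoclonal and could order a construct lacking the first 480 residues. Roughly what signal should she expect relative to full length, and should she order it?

Start with what the antibody can see. A monoclonal raised against a short peptide usually recognises a single stretch of a few neighbouring amino acids. Boiling in SDS with a reducing agent unfolds the protein, so the main question for each construct is whether it still contains that stretch. Removing 40 residues leaves the signal intact, while removing 70 abolishes it. Something essential for binding therefore lies between residues 41 and 70, although the site could extend a little beyond 70.

Before trusting a blank lane, we should ask whether the protein was there at all. Truncated proteins can be poorly expressed, degraded or badly transferred. Here the anti-GFP bands answer those worries, because they are equally strong and of the expected sizes. The tag is at the C-terminus, so they also show that each construct was translated in frame to the end.

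Could the site be present but hidden, so that a larger deletion uncovers it again? That can happen in folded proteins, but these samples are denatured, and four successive deletions all give the same negative result. A modification masking a distant site in all four would need a special explanation that nothing here calls for. Nor is the strong band likely to be a cross-reacting Vero protein, since that would appear in every lane.

The proposed construct begins at residue 481, so it lacks everything the negative constructs lack, and more. To shrink the protein while keeping the binding site, she needs to trim from the other end. Keeping the first 150 residues would leave a generous margin around the site and, with GFP, give a convenient band of about 44 kDa.

She should expect essentially no signal from the construct lacking 480 residues, and she should not order it. I am very confident of this. She should order residues 1 to 150 with the same C-terminal GFP tag, which is very likely to give a strong band.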